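Magnetic beads against the surface protein CD66b are meant to pull granulocytes, a class of white cell, out of a blood preparation. In sepsis they can also collect monocytic cells bearing a little of the protein. The product looks pure, and the passengers' activities are ascribed to granulocytes.

Embryologists meet similar trouble with neurofilament-M, a traditional stain for retinal ganglion cells. In the early chick eye, precursors of other neurons briefly make it too, inflating the count. Both labels lose their exclusivity outside the circumstances that earned them their reputations.

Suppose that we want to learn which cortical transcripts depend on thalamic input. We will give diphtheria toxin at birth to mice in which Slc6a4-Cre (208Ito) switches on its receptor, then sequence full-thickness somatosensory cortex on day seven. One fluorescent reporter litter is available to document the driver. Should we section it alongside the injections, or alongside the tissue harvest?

Again one label defines a population, and a survey under different conditions may miss some of its members. Newborn cortical layer 6 is marked weakly, like the monocytic cells, and briefly, like the retinal precursors. About half of its Tbr1-positive neurons are lost, probably killed directly, so their missing transcripts would be mistaken for a response to lost input.

The resemblance stops short of mechanism. Cre makes a permanent DNA change, and nobody knows why this fluorescence disappears by day seven. But darkness at harvest is no proof that cells were spared. Section the litter at birth, and regard even dim cells as vulnerable. In additional treated pups, stain for death every day, since it peaks on days five and six and is nearly over by seven. Count survivors in each layer against toxin-treated Cre-negative littermates before interpreting the transcripts.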